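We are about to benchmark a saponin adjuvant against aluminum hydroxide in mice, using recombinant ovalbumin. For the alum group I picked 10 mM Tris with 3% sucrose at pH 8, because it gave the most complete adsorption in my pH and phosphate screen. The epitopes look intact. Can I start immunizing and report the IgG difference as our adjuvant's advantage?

That difference could overstate your advantage, because alum in nearly salt-free buffer can bind antigen well yet immunize poorly. Your ionic strength is only about 5 mM. Prepare a version containing 140 mM NaCl after all additions, then recheck epitopes and adsorption, accepting 70–80% binding. Choose the benchmark by mouse antibody responses at fixed aluminum, using 0.1, 1 and 10 µg of antigen. Support for the salt effect is limited, so running both versions would check it for ovalbumin. With room for only one, use the salted version.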